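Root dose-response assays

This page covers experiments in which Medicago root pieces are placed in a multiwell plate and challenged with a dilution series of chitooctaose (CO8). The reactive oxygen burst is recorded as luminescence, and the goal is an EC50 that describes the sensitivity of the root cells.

1. Pretreat for 30 minutes with the chitinase inhibitor acetazolamide at 1 mM. Otherwise, roots can digest roughly half their CO8 within 10 minutes and seem less sensitive than they are.
2. Maintain 1 mM inhibitor in every CO8 dilution, because digestion continues during recording. Slowing it strengthens the burst.
3. Run a parallel series with matched solvent and pH, since the size of any EC50 shift is not established.
4. Subtract each series' blank, fit separate maxima, and report both EC50 values. Protection is partial, so even the inhibited estimate remains apparent.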